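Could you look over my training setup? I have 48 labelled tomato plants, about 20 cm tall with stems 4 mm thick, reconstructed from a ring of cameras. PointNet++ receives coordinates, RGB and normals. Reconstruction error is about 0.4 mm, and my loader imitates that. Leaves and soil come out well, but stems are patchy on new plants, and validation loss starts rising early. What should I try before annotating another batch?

First try far stronger coordinate jitter. Yours is 0.2% of plant height, and the useful range may be around 4-11%, or 8-22 mm. That is several stem widths, but each point keeps its colour and normal. The network probably learns to use those once positions are too unreliable to memorise.

Normalise each plant to a height of one and calculate normals before adding noise. Have the loader draw independent Gaussian offsets for every training coordinate on every load, with clipping disabled. Do not alter the other channels, the labels or the evaluation clouds.

Run σ = 0, 0.02, 0.04, 0.08 and 0.12 with several seeds each, even though the previews will look like fog. Rank them by validation stem F1, since your good leaf and soil scores will dilute any change. If 0.12 is still improving, go higher, then settle within the plateau.

A gain of around 0.15 is possible, but the evidence is slim. Check that your validation loss stops climbing, and confirm the result on plants you have kept aside.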